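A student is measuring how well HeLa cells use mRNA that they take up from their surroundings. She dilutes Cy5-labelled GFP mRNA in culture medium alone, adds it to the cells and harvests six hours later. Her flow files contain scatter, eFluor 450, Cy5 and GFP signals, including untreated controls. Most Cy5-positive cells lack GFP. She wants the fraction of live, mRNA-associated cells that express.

A cargo label can remain bright in a damaged cell, whereas expression requires a functioning one. Thus, if nonexpressing damaged cells form a fraction h of the gate, observed expression frequency equals the healthy frequency times (1 − h). Lipid nanoparticles can raise h by creating low-forward-scatter cells that eFluor 450 partly misses, which calls for back-gating and propidium iodide/Annexin V staining.

This mRNA was added without any carrier, so that source of h is absent. Ordinary gating applies: among dye-negative singlets, divide the Cy5/GFP double-positive count by the Cy5-positive count.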